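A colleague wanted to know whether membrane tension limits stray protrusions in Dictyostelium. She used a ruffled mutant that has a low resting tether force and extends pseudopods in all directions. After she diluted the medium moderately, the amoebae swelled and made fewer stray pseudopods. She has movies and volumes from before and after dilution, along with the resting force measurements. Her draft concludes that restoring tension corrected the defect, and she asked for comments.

The rescue does not establish that tension rose. Ruffles can apparently unfold at nearly constant tension, even when that tension starts low. Pull tethers from the same amoebae before and after dilution, at the time of rescue, and include an isotonic sham. At constant bending rigidity, the apparent tension ratio is (F_after/F_before)². Collect enough pairs to detect the smallest rise that matters. If force stays level, consider shape, curvature or osmotic side effects, and try confinement. The evidence comes from neutrophil-like cells and varies between labs, so test it in your amoebae.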